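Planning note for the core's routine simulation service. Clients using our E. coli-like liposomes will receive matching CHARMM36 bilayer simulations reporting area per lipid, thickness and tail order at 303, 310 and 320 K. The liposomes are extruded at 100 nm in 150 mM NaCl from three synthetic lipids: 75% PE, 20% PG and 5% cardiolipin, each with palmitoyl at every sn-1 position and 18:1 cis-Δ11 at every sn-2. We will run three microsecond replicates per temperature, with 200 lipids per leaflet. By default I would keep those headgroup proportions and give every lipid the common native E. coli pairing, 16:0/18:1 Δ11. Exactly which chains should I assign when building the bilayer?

The simulations are meant to match the clients' liposomes, so the chains follow from the synthetic lipids. Living E. coli also contains palmitoleate and cyclopropane chains, in proportions that vary with growth conditions, but none of these is present in the vesicles. The stated composition is palmitoyl at sn-1 and cis-vaccenoyl at sn-2, which is exactly the proposed default.

Cardiolipin might seem ambiguous because it has four chains. However, each of its two phosphatidyl groups has its own sn-1 and sn-2 position, so the specification fixes two palmitoyl and two cis-vaccenoyl chains. The familiar POPE and POPG carry oleoyl chains, with the double bond at Δ9, and substituting them would shift the dip in the reported order profile. There is no need for that substitution, since CHARMM36 describes a Δ11 double bond with the same transferable alkene parameters.

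Nothing else in the plan argues for different chains. A 100 nm vesicle has a radius more than ten times its bilayer thickness, making a flat patch a reasonable model for these averages. The lowest temperature is closest to the gel transition, but the closely related POPE melts near 298 K and PG lowers the transition, so a fluid bilayer is expected at 303 K. The proportions also divide exactly into 200 lipids, leaving no rounding error.

The default carries no appreciable risk of a composition mismatch, and the build can proceed as planned. Each leaflet should contain 150 PE and 40 PG, all sn-1 16:0 and sn-2 18:1 cis-Δ11, plus 10 cardiolipins with that same pairing on both phosphatidyl halves.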